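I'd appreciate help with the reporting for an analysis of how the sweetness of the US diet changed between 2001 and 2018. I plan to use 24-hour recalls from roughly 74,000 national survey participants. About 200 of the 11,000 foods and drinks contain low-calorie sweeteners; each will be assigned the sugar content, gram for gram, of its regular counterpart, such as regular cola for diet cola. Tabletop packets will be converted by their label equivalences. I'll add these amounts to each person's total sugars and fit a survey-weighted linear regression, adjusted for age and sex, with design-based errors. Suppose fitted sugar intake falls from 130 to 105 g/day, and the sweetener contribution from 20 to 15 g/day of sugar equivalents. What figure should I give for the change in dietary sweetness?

Your fitted totals are 150 g/day of sugar equivalents in 2001 and 120 in 2018, so the question is whether the conversion could distort that comparison.

Diet products may not taste as sweet as their regular counterparts, and that error would not cancel exactly, because their contribution changes over time. It has little leverage, though. If they were only half as sweet as assumed, the totals would be 140 and 112.5, a fall of 19.6%. If they were 50% sweeter, the fall would be 20.3%. Sugar declines by about 19% and the sweetener component by 25%, so any constant conversion gives a result between those figures. Reformulation could make the conversion drift, but even a 20% error confined to 2018 would shift that total by only 3 g/day, or two percentage points.

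Products containing both sugar and sweetener could also be counted twice, since their actual sugar is already in total sugars. For those, add only the difference between the regular counterpart's sugar and their own. This is worth getting right, but it affects only part of a small component and is unlikely to move the estimate by more than a point or two.

Finally, grams per day measures the amount of sweetness consumed, which can fall because people eat or report less overall. It would take a fall of about 20% in total intake to erase your trend on a density basis, which is implausibly large, but keep the daily units explicit and show an energy-adjusted result alongside.

I would report that estimated dietary sweetness, measured as daily sugar-equivalent intake and adjusted for age and sex, fell by about 20%, from 150 to 120 g/day. Of that 30 g/day decline, 25 came from sugars and 5 from low-calorie sweeteners. Take the design-based confidence interval from the model of the combined total.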